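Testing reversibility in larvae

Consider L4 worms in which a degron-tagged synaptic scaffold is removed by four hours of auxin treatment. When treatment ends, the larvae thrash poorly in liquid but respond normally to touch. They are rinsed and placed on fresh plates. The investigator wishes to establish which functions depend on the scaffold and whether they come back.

Convention takes the rinse as the moment of worst impairment, but protein can stay low for days, and each behaviour fails after its own delay. Touch responses could disappear while thrashing improves.

First time each defect under continuous auxin over about 1 to 24 hours, using the same life stage and matching ages at testing. Then measure how long the scaffold stays depleted, including after rinsing. Any behaviour whose delay is shorter than that period is at risk. Score both at rinsing and 24 and 48 hours later against age-matched controls.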